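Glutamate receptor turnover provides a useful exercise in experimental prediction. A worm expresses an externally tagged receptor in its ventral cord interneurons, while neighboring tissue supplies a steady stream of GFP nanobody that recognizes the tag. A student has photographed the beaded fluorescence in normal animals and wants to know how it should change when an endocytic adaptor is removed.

The answer depends on where the fluorescence resides. Label remains with internalized receptor, and this pool can dominate despite acid quenching and digestion. Removing the adaptor would then produce a fainter cord with fewer beads, even with more receptor stranded outside.

Compare summed bead and diffuse intensity in normal animals. Because beads could be synaptic surface clusters, combine photobleaching of directly tagged receptor with AP-2 and RAB-7 colocalization. Predict dimming if endosomes dominate and possible brightening if the membrane does. Evidence beyond one receptor is lacking, so measure both intensity and bead density.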